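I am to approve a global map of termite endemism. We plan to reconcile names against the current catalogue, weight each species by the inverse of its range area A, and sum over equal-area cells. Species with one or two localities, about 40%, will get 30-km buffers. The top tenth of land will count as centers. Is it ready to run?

Most people would ask about synonyms posing as endemics, but the catalogue step covers those. What bothers me is that two things feed one score, so places rich in the irrelevant one will get credit for the other. In visual search, easily distracted people seem better at learning to ignore distractions, partly because they have more to suppress. Here a termite scores highly for being either restricted or seldom collected. I suspect that we would promote field camps to centers of endemism.

Before running it, I'll damp the weights well beyond buffer size, using 1/(A + 60,000 km²). That constant, roughly twenty buffers, is borrowed from ants and needs tuning. I'll also map 0, 5,000, 15,000, 30,000 and 120,000 km², and keep the smallest value that fades the dots around collecting sites while sparing small, well-documented centers.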